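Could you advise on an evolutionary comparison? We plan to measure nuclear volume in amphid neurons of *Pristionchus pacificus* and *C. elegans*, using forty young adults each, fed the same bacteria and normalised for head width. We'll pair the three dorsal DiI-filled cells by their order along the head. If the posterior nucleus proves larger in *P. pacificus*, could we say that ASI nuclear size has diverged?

Your pairing assumes that whatever takes up a label in one setting is the same thing that takes it up in another. But the properties that make cells stain can be shared by several types, and measurements then get filed under the wrong name. Zebrafish immunologists have this trouble with a macrophage reporter that also marks some neutrophils at tail wounds, so that a change in neutrophils can look like a change in macrophages.

For you, the substitution would be complete. ASI appears not to fill in *P. pacificus*, while the putative ADF does, leaving the number of cells unchanged. You would be comparing ADL with ASI, and could find a difference even if neither had evolved at all.

Read the *P. pacificus* row as most likely ADF, ASK, ADL. Verify ADL in both species from its axon, which reaches the nerve ring laterally and misses the amphid commissure. Then pair the *P. pacificus* posterior cell with the *C. elegans* middle cell for ADL, and its middle cell with the *C. elegans* anterior cell for putative ASK. Its anterior cell, with two cilia on a bulbous base, has no partner in the other trio, so leave out both ADF and ASI until you can identify them independently in each species.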